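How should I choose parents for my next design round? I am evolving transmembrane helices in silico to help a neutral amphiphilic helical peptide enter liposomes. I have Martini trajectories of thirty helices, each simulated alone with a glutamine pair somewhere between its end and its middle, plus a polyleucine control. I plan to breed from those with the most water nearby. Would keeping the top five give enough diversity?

Fix the ranking first, or you may breed out your best parents. Glutamines near the midplane ease crossing by depleting lipid tails while staying dry. Average the tail bead count within 2.0 nm laterally of each helix and 0.5 nm vertically of the midplane, then subtract it from the control's. Choose parents with the largest deficits, letting water separate close candidates. If replica errors hide the differences, favor deeper pairs. This ranking is unvalidated and results vary between labs, so check your parents against the wettest helix with free-energy calculations before breeding.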